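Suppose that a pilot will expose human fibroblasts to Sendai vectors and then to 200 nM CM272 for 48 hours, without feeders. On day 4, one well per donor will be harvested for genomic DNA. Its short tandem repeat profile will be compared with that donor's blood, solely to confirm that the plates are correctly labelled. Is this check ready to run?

The usual concern, foreign DNA from feeder cells, does not arise in a feeder-free culture.

Less obviously, the plan combines a replicating RNA vector with a drug that activates antiviral genes. Such a pairing can end the supply of factors, and CM272 after Sendai can leave no iPSC colonies, probably through an interferon response. That may well happen here.

It could spoil an answer only if the answer depended on the vector persisting or the cells reprogramming. Repeat lengths are inherited, and a fibroblast that has lost its vector still carries its donor's alleles. The check can proceed unchanged: harvest on day 4, extract the DNA, run the standard panel and match each profile to its blood reference.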